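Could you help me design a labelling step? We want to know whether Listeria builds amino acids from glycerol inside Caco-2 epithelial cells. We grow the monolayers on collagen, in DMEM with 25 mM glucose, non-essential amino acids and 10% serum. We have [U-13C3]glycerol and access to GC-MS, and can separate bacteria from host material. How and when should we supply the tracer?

Your difficulty is that you can feed the bacteria only by way of a host, and that host is accustomed to a richer diet. Where a preferred fuel is present, cells may admit little of a second one, however much you add.

If you simply put glycerol into your DMEM, the glucose might keep it from getting through the epithelial cells. You would then record no glycerol use by bacteria quite capable of it. This is a real failure in Listeria-infected J774A.1 macrophages, where even 2.5 mM glucose can leave both partners unlabelled in healthy cultures. The block is probably at uptake. I don't know whether Caco-2 cells share it, so begin with a small comparison with and without glucose.

For the glucose-free condition, borrow the macrophage schedule. Grow the monolayers as usual, wash them at infection, and switch to glucose-free medium containing 20 mM labelled glycerol and 2 mM glutamine. Keep every later change free of glucose. Dialysed serum is sensible, though its benefit is untested. Stop at about six hours to limit harm to the host, and check viability and bacterial counts against the fed wells. Measure host and bacterial protein separately, and if glucose suppresses their labelling, adopt the six-hour glucose-free window.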